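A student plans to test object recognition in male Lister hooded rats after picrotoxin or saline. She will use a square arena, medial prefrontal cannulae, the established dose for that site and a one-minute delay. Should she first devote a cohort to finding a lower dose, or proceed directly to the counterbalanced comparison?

She is borrowing a dose of a drug that weakens inhibition. Such treatments can imitate forgetting by disturbing an animal while it should be learning. In the ventral hippocampus, a nominally subconvulsive 150 ng per side, or even 100 ng, can cause seizure-related signs in most unstressed rats and reduce sampling. These become leading explanations for a deficit, although laboratories disagree and anyone infusing there should check.

That problem requires a site that responds in this way. Her cannulae are in medial prefrontal cortex, where the usual infusion produces neither visible seizure signs nor impaired recognition in this strain. The ventral difficulty gives her no reason to spend another cohort.

She should proceed directly, with ordinary observation, and compare (novel − familiar)/(novel + familiar) between treatments. Her conclusion should concern prefrontal cortex alone, since even one-minute recognition can depend on the dorsal hippocampus.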